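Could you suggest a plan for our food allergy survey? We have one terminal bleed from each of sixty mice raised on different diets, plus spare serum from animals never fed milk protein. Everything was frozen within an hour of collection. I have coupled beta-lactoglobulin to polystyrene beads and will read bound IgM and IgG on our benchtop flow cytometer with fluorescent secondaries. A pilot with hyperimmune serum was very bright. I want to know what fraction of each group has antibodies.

Most people would titrate the serum as it is and trust the bright control. However, promptly frozen serum retains complement, which probably coats bound antibody and blocks the secondary, whichever instrument reads the beads. Signals can fall two- to tenfold, so weak responders look negative while your control stays positive. Dilution can rescue abundant IgG, but scarce IgM may never appear.

Heat aliquots once at 56°C for 30 minutes before diluting. Reports from different labs are mixed, so first run some strong, weak and negative sera, heated and unheated, in twofold steps from 1:20 to 1:160. Suspect interference if the heated-to-unheated ratio of median fluorescence clearly exceeds that of negatives, or if unheated signal rises with dilution. Check that antigen-free beads stay near background.

If heating improves separation, heat all sixty sera and test at the best dilution, probably 1:20. Otherwise, omit it. For each isotype, count mice above the mean plus three standard deviations of about 25 identically treated negatives. Heating can raise background, so an unheated cutoff could inflate your fractions.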